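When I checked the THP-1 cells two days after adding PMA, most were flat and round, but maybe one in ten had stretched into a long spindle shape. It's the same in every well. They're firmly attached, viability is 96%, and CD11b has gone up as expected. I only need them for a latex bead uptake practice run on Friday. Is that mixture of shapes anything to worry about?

No, that mixture is normal. PMA-treated THP-1 cells rarely adopt one uniform shape, and a minority of spindle-shaped cells among flatter, round ones is typical. Firm attachment, 96% viability and increased CD11b all say that differentiation has worked, so go ahead on Friday.

If the PMA is still on, replace it with fresh complete medium and let the cells rest for a day or so if the timing allows. They may spread or elongate a little more, which is also fine.

For the practice run, about ten beads per cell for one to two hours at 37°C is a reasonable start with 1 to 2 µm beads. Vortex them well, and keep one well on ice as a binding control, since latex sticks to cell surfaces and can look like uptake.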